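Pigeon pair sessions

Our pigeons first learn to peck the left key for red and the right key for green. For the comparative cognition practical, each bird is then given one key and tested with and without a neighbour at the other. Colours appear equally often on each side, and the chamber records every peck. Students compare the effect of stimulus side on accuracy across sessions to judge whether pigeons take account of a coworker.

1. Calculate each bird's pecking rate for each colour in each condition before subtracting accuracies. Constant pecking produces 50% on compatible and incompatible trials, which guarantees a zero effect.
2. If a bird pecks at nearly everything, reinforce correct pecks and correct withholding using central stimuli, gradually extending the wait. Two-choice training never taught it to refrain.
3. Repeat both conditions once pecking is selective, because an apparently social effect may now emerge in a solitary bird.
4. Check that outcome in your own birds, since reports from other laboratories are inconsistent.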